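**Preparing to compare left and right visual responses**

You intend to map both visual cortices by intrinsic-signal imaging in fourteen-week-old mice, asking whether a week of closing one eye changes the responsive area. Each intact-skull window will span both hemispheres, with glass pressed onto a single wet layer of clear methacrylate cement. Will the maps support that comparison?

A hasty map could count hidden cortex as unresponsive. Methacrylate or cyanoacrylate coverslipped as one wet layer leaves permanent blind patches.

**Remedy:** UV-cured NOA61 optical adhesive leaves fewer patches and reveals more surface vessels. Whether the gain comes from setting only on demand remains open, and thin coats of your cement might work too.

**Action:** Experience differs between labs, so build a few cadaver windows each way and score the obscured area blind. Unless your cement clearly does better, use NOA61, removing every bubble before curing fixes it in place.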